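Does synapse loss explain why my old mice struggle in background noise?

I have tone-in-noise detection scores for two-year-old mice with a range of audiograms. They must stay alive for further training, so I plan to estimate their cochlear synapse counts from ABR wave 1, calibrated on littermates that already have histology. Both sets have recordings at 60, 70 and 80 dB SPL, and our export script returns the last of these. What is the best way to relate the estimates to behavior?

Export the 60 dB amplitudes first. With broad age-related loss, they predict counts better than 80 dB amplitudes or growth slopes, even across differing audiograms, and poorer estimates can blur a real link with behavior. Fit count = b0 + b1 × amplitude in the littermates at matching frequencies. Because this advantage may vary by strain, compare levels on held-out animals. Then apply the equation to your trained mice and regress detection scores on estimated count and hearing threshold. An association will not isolate synapses, since hair cell damage accompanies their loss.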